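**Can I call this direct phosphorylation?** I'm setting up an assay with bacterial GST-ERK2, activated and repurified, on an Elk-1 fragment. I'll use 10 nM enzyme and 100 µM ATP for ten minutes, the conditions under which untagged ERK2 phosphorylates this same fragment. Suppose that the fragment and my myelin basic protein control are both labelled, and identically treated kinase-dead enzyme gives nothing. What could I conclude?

**Best answer**

Attributing a fusion's behaviour to the protein inside it usually calls for care, because extra bulk can change some contacts while others look fine. The adenosine A2A receptor with a large tag on its cytoplasmic end binds antagonist normally but needs far more agonist to signal. Among kinases, GST-VRK1 can pass both your kinds of control yet label a histone that the cleaved enzyme does not. That is why a new substrate normally calls for removing or swapping the tag.

That trap requires an activity which the untagged kinase lacks. You say that untagged ERK2 already modifies this very fragment under your conditions, so tag independence is established.

Run the assay with the fusion as planned, keeping within the linear range. Given the result you describe, report direct phosphorylation of the Elk-1 fragment by ERK2 in vitro.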